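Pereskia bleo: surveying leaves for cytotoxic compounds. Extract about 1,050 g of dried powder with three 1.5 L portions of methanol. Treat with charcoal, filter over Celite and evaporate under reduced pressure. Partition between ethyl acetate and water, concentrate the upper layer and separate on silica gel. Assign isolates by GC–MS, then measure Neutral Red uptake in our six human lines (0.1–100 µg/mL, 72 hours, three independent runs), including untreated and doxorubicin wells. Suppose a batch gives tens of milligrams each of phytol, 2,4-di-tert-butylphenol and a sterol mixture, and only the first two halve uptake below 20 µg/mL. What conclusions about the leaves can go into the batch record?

The name that stands out is 2,4-di-tert-butylphenol, which is also a breakdown product of antioxidants used in plastics and a familiar background peak in GC–MS. Since litres of solvent were evaporated, it is reasonable to ask whether it arrived in the methanol or ethyl acetate.

The amount isolated argues strongly against that. Extraction used 4.5 L of methanol, and allowing for partitioning and chromatography, total solvent might be roughly 10 L. Supplying 30 mg would take about 3 mg/L of this one compound, and more after losses on charcoal and silica. That is comparable to the entire evaporation residue allowed in ordinary analytical-grade solvent, whereas trace leaching would be expected at micrograms per litre, roughly a hundred to a thousand times too little. Such traces can give a GC–MS peak, but would not supply tens of milligrams of isolate. By contrast, 30 mg from 1,050 g of powder is about 0.003%, an ordinary yield for a minor constituent. Solvent impurity is therefore no reason to withhold the assignment.

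The record can state that this batch of Pereskia bleo leaves yielded phytol, 2,4-di-tert-butylphenol and a sterol mixture, as assigned by GC–MS, each at tens of milligrams per kilogram of dried powder. Phytol and 2,4-di-tert-butylphenol were cytotoxic in the 72-hour Neutral Red assay, with IC50 values below 20 µg/mL, equivalent to below roughly 67 and 97 µM respectively. The sterol mixture did not meet that criterion. Enter the isolated masses and the IC50 for each cell line, with its variation across the three runs and the corresponding doxorubicin value.

Of the three isolates recovered from these leaves, phytol and 2,4-di-tert-butylphenol should be listed as the constituents active in vitro.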